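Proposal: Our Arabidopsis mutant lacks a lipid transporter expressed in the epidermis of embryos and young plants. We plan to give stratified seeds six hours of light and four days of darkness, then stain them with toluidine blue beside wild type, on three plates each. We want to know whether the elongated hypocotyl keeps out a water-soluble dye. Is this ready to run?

Review: Staining seedlings for a gene that is also active in the seed raises the question of timing. A late measurement misleads when it is used to describe an earlier state, because the fault may have arisen in between. Seedlings can leak even when their embryos stain normally, possibly because expansion strains a weak cuticle, so claims about seed development need dissected, fully expanded, immature embryos.

Your claim, however, concerns the elongated hypocotyl, which is exactly what you will stain. A barrier that gives way during elongation is part of what you want to detect, and seedlings are the right material. Go ahead. Flood the plates for one minute with 0.05% toluidine blue and 0.4% Tween 20, rinse gently, and compare the hypocotyls with wild type.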